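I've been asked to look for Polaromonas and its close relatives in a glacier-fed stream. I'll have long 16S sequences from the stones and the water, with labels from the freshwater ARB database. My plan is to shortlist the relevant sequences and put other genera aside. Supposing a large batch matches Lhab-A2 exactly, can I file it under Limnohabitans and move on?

These labels get copied from the nearest reference, along with whatever the curated group contains. In one database version, Lhab-A2 contains Limnohabitans lineage LimD and also GKS16, a Polaromonas relative. So exact matches don't settle the genus, and I could be discarding what I'm after.

Realigning my sequences together with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter is a workable next step, checked with a bootstrapped tree. I'll keep the batch as Comamonadaceae, Lhab-A2, and shortlist whatever clearly joins GKS16 as "related to Polaromonas".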